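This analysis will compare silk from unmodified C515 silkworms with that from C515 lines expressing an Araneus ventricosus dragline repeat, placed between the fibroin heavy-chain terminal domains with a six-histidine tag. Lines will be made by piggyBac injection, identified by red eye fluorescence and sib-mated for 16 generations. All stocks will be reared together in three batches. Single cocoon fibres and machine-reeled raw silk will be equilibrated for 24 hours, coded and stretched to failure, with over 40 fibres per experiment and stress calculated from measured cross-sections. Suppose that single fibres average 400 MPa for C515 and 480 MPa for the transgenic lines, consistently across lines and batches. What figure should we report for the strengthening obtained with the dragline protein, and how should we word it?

Tensile testing was developed for uniform specimens whose whole cross-section bears load. A cocoon fibre is irregular and comprises two fibroin filaments coated in weak sericin, so a thinner coat could raise apparent strength. Explaining the entire gain, however, would require sericin to fall from roughly 25% to 10% of the area in every line. That is unlikely within one strain reared together, and measuring cross-sections already allows for differences in thickness.

Transgenesis, the terminal domains or the tag might also contribute. Yet insertion effects and inbreeding drift should vary between lines, whereas this gain is consistent. The terminal domains are already present in native fibroin, and six histidines on a probably minor component are unlikely to add 80 MPa. The dragline repeat is the likeliest cause, although isolating its contribution formally would take a scaffold-only line.

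The figure to report is 20%, from (480 − 400)/400, with its confidence interval. Suitable wording is: “Single cocoon fibres from C515 lines expressing the A. ventricosus dragline fusion protein had a 20% higher mean breaking stress than those from unmodified C515 (480 versus 400 MPa), consistently across lines and three rearing batches.” Reeled raw silk should be reported separately from its own measurements.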